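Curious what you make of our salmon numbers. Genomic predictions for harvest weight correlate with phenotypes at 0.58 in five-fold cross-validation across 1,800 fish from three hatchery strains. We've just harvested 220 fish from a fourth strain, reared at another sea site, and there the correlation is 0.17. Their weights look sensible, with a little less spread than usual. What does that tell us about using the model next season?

Don't rely on it for new strains or sites yet. Random folds share relatives and can reward predicting strain means, so 0.58 overstates how well it travels. Your 0.17 (95% interval roughly 0.04 to 0.30) is the better guide, and slightly reduced spread explains little of the gap. Weak relatedness is likeliest, though strain and site are confounded.

1. Recalculate the cross-validation within strains, adjusting for sex, age and pen. If it holds up, keep using it for those strains at familiar sites.
2. Leave out each strain in turn. A similar drop at a shared site implicates relatedness, while good transfer makes a site interaction more plausible. Any fixed strain or principal component effects can absorb signal needed to rank a new strain. They don't always hurt, so check by repeating this test without them.
3. Add the 220 to training, and rear siblings of next season's candidates at both sites, which also separates the two causes.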